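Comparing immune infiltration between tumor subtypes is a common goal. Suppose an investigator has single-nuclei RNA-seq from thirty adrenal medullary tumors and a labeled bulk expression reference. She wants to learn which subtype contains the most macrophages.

Assign subtypes from the neoplastic nuclei first, and count macrophages afterward. Identify tumor nuclei by markers and inferred copy number, sum their raw counts per sample, and normalize, platform-correct and project these profiles onto the reference. Summing everything does not reliably reconstruct bulk tissue, because nuclear recovery and RNA content vary among cell types. It also lets macrophages influence the very labels being compared. Findings differ between laboratories, and subtypes defined mainly by stromal or immune genes may be missed, so check both kinds of sum against matched bulk samples.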